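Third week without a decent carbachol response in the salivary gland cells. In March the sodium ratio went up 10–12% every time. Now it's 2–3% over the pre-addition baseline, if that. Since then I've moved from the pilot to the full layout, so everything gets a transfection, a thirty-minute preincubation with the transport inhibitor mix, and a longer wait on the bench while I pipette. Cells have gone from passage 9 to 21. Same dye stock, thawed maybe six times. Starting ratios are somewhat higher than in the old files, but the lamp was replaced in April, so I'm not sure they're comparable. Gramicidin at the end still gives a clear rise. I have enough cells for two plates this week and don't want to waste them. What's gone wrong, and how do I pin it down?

Most likely the cells are already sodium loaded before carbachol arrives. The inhibitor mix is the main suspect, followed by the bench wait. Higher starting ratios fit, although the lamp change makes them weak evidence. The gramicidin response argues against failed dye.

Use the first plate to separate the causes, with vehicle and carbachol wells for each condition:

- Repeat the March protocol exactly, using untransfected cells.
- Add only the inhibitor preincubation.
- Add only the bench wait.
- Add only the transfection.
- Run the full current protocol.

Use four to six wells each, finish with gramicidin, and compare absolute baselines as well as responses.

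If the mix raises the baseline, shorten the exposure or drop the responsible component, especially any pump inhibitor. If it removes the response without raising the baseline, it may be blocking NKCC1 or sodium/proton exchange, which carry much of the influx. If waiting is responsible, keep cells warm in HEPES-buffered saline and stagger additions. If transfection is, reduce the reagent or allow longer recovery.

If even the March protocol fails, suspect passage or the carbachol. Make fresh carbachol for this plate and load spare wells with a calcium dye. No calcium response points to lost receptor signalling, so thaw an early vial now as insurance.

Use the second plate to confirm the fix, with the March condition alongside.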